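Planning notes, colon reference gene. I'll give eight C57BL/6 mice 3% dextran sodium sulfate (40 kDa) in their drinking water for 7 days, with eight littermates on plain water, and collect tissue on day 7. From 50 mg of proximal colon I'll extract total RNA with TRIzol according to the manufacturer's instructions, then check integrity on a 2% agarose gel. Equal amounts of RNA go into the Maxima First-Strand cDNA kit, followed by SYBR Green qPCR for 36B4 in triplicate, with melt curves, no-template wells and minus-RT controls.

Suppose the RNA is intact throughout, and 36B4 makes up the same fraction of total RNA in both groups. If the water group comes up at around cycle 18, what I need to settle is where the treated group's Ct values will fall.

TRIzol separates molecules by solubility, and DSS, a large, water-soluble polyanion, tends to follow RNA into the aqueous phase and the alcohol pellet. Could enough carry over to matter? The mice drink 30 mg/mL up to collection, so the colon is heavily exposed, and traces can inhibit both reverse transcriptase and Taq by mimicking nucleic acid. Only the treated group carries it, and neither an intact gel nor clean negative controls would reveal it.

I therefore expect treated Ct values later than 18, probably by several cycles and unevenly between mice, with some samples possibly failing altogether. The delay will depend on carryover and will not mean that 36B4 expression has fallen. Normalisation won't reliably correct it, because targets can be affected unequally.

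I'll rinse the colons well and reprecipitate RNA from both groups twice with lithium chloride before making cDNA. An external RNA spike should then give the same Ct in both groups, and treated 36B4 should return to about 18.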